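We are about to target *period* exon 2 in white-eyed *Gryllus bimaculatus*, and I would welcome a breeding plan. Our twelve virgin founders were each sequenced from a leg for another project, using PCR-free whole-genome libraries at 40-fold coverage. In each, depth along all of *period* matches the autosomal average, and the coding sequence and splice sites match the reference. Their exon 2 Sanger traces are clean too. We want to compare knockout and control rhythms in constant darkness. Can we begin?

Yes, you can begin with these twelve. Clean target traces can mislead when they are the only evidence, because this strain can carry a large *period* deletion that removes exon 2. A carrier then amplifies only its intact chromosome and passes as wild type. However, that carrier would show about half the usual genomic depth across the deleted region. Each of your founders has full depth and normal sequence across the gene. Those data come from the very animals you will breed, so two intact copies are already established and no extra screening is needed.

1. Set up single pairs from the twelve and record the parents of each egg batch. Keep their descendants apart from the general colony.

2. Divide each pair's eggs between injection and an unedited control line, so that the two groups share a genetic background.

3. Inject freshly laid eggs with Cas9 and your exon 2 guide. Sequence the target from a sample of embryos to confirm cutting, and rear the rest.

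4. Cross injected adults to uninjected animals from the same set of families. Sequence the offspring and select those carrying a frameshift. Injected animals are usually mosaic, so base each line on an inherited allele.

5. Outcross again within your pedigree to reduce unlinked off-target changes, then intercross carriers of the same edit. Expect about a quarter homozygous mutants, half heterozygotes and a quarter wild types if survival is equal. Ordinary PCR and sequencing will serve to call them. Keep two independent alleles if you can.

6. Entrain mutants and wild-type siblings to the same light cycle, then record them individually in constant darkness, matched for age and sex. Compare the proportion that are rhythmic and the period of those that are. Record for several weeks, because weak rhythms can emerge late in knockouts.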